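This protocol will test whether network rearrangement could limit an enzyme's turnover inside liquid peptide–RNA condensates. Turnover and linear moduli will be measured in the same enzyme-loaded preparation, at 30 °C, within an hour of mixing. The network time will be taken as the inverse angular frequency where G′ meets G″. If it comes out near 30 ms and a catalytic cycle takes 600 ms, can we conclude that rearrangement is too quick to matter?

One might object that adding enzyme changes the material, but both measurements use the loaded preparation. Less visible is the untested model behind the network time, which has the condensate relax in only one way.

A description that lacks a real kind of motion will misreport its other quantities to make up the difference. When scanning-probe images of a moving molecule are matched to still templates, for instance, the movement gets reported as the wrong conformation.

Here the neglected motion is fast conformational relaxation. Once its viscosity is more than roughly a quarter of the network's, the crossing sits nearer the fast mode. Modes at 30 and 600 ms with equal viscosities cross once, at a time of about 33 ms. You could thus dismiss a network that rearranges at exactly the pace of catalysis. Please revise the analysis as follows.

1. Sweep to well below 1.7 rad/s, the inverse of the catalytic time.
2. Fit G′ and G″ simultaneously to two Maxwell components, and compare with simpler models.
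3. Confirm that the fitted viscosities add up to the low-frequency value of G″/ω.
4. Compare turnover with the slower fitted time, and call rearrangement much quicker than catalysis only if its whole bootstrap interval lies well below 600 ms.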